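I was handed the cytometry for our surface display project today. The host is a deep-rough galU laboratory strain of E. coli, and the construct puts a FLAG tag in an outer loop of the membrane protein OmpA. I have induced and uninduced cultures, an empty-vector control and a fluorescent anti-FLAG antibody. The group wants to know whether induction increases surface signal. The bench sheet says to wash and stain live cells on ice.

The galU background makes me pause. If I were measuring an amino-bearing capsule in such a strain, I would fix in dilute formalin before any wash, since loosely held polymer can stain weakly and erratically on live cells. My target, though, is part of an integral outer membrane protein, and rinsing will not remove it. There is nothing here that I need to cross-link in place.

I will follow the bench sheet, acquire everything at the same settings, subtract the empty-vector fluorescence, and compare induced with uninduced cells across independent cultures.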